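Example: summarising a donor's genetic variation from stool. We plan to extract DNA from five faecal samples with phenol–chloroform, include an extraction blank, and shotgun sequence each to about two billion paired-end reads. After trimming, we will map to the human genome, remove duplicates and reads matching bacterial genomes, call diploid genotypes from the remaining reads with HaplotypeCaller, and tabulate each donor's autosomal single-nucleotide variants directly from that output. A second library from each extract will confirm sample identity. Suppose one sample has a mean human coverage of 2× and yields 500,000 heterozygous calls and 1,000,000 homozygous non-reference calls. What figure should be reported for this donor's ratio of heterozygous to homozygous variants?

Dividing the counts gives 0.5, but that describes the donor only if heterozygous and homozygous sites are recovered equally well. Would the losses from low coverage cancel? A homozygous variant appears in every read covering it, whereas a heterozygote is recognisable only when both alleles are sampled. Despite the two billion reads, the depth that matters is the human 2×.

With idealised Poisson coverage, each allele gets one read on average, so I see both at only about 40% of heterozygous sites. At about 23%, I see only the alternative allele, and those sites are either missed or called homozygous non-reference. The rest show only the reference allele or nothing. Meanwhile, about 86% of true homozygous sites get at least one read, and 59% get at least two. The numerator therefore loses more, and some of its losses move into the denominator. The caller's confidence requirements remove still more heterozygotes supported by a single alternative read.

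Is that large enough to matter? Human genomes typically have ratios of roughly 1.3 to 2 or a little more, depending on ancestry, and this sampling could readily bring such a value down to around 0.5. I would have no grounds to infer inbreeding. Sequencing errors and residual nonhuman reads could add false calls, but I can't assume they would balance the loss. The blank and the identity check don't address missing alleles.

I would not report 0.5 as this donor's ratio. It is a strongly downward-biased property of the call set, and the donor's value can't be determined from these counts, although it probably lies in the usual range. To get a figure, I would use genotype likelihoods with reference-panel imputation, checked on a known genome downsampled to matching coverage, or obtain roughly 20–30× human coverage, most easily from saliva or blood.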